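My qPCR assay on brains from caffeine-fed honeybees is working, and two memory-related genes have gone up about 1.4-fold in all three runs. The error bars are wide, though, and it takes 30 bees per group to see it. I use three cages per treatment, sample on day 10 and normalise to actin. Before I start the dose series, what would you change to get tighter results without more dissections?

I'd spread the same 30 bees over six cages of five sampled bees, keeping the stocking density unchanged. Cage is your true replicate, and three leaves wide intervals. Use age-matched bees, balance colonies across doses and freeze at the same hour.

Then normalise to actin plus two other references, such as rp49 and GAPDH, after checking their stability under caffeine. You can try this on your existing cDNA, and your three runs will show whether cages, bees or wells contribute most noise.

Even age-matched cagemates split into nurse-like and forager-like states by day 10, which may affect your genes. Record weight and hypopharyngeal gland size (both lower when forager-like), ideally classify by cuticular hydrocarbons, and analyse with and without state, since caffeine could shift it.

Weigh the feeders, because caffeine can alter intake, and trim away glands and retina consistently. Put every dose on each plate with a shared calibrator, and fit one dose trend to the delta Cq values. Some spread will remain, since 1.4-fold is only half a cycle.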